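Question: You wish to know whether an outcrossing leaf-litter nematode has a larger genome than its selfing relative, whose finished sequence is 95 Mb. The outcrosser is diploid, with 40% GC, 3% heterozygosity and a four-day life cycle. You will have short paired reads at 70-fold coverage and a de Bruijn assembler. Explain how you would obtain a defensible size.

Model answer: Adding up reconstructed pieces measures a whole only if each part appears once. When the source holds two differing editions, both may survive reconstruction and be summed.

The outcrosser's homologous chromosomes are such editions, and probably yield separate contigs where assembly breaks down. The sum would then be too high, suggesting that the selfer has shed DNA even if the genomes are equal.

Shattered heterozygous assemblies can run roughly 50% too long yet be incomplete, and a single small parameter change can trigger this. I would therefore estimate haploid size from the raw k-mer spectrum, and assemble at several neighbouring settings for corroboration. After mapping reads back and removing duplicates, I would compare depth with 70-fold and SNP density with 3%. Deficits in both point to expansion, and local excesses to collapse. I would report the k-mer size alongside the length of a contiguous assembly that passes these checks.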